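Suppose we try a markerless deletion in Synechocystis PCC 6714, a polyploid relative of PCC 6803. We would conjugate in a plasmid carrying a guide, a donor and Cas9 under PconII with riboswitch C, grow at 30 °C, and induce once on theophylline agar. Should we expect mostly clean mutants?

Best answer: You have stacked two modest expression parts in front of a job with many targets per cell. That may spare cells beforehand, but it risks leaving too little enzyme to finish once induced.

In PCC 6803 this combination edits poorly, probably because Cas9 is insufficient for all the chromosomes, and C leaks despite being weak. I would suspect mostly wild-type or mixed colonies in your strain too, which could make an easy deletion look impossible.

You need high induced output as well as low leak. Try Ptrc with its 5′ UTR, constant region and riboswitch B beside your design, since hosts can differ. Check that both transform well without inducer, then start at 0.25 mM theophylline and compare survival multiplied by the fraction edited. For plasmid removal, add PnrsB driving LVA-tagged MazF, after checking that your strain has the nickel regulators it needs.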